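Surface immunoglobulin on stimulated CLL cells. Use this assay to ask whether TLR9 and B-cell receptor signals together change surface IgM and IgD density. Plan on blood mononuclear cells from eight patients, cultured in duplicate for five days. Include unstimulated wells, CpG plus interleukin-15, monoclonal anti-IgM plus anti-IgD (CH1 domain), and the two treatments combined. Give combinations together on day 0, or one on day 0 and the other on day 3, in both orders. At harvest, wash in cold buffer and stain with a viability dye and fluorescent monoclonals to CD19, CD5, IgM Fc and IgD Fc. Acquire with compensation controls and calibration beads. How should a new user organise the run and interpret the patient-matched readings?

If I imagine this giving a false answer despite good beads and compensation, my first suspect is the stimulating antibody hiding the receptor from the stain. Here, though, stimulation targets CH1 and detection targets Fc. Substantial masking would require interference between separate domains, which is unlikely. A brief incubation with the stimulating antibodies on ice, followed by staining, would confirm this for the chosen clones. Lower staining after culture should reflect real receptor loss.

I next consider that CpG and interleukin-15 enlarge cells and alter survival. Beads report binding per cell, so a modest rise could reflect larger cells. I would record scatter and viable counts, and compare similarly sized cells before calling it greater density.

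Timing also matters, because reversing the order changes whether each stimulus acts for two days or five. Adding day-3-only wells for each treatment would separate duration from order.

I would run the assay as planned with those wells, keeping each patient's conditions together and harvesting all on day 5. I would stain cold with saturating antibodies, keep instrument settings fixed, and gate live CD19-positive, CD5-positive singlets, allowing for shifts in those markers. I would convert background-corrected median IgM and IgD signals to bead units, average duplicates, and express each against that patient's unstimulated wells. Across the eight patients, I would compare combinations with their time-matched single treatments. I expect receptor ligation to lower surface immunoglobulin, and these paired comparisons should show whether CpG plus interleukin-15 modifies that loss.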